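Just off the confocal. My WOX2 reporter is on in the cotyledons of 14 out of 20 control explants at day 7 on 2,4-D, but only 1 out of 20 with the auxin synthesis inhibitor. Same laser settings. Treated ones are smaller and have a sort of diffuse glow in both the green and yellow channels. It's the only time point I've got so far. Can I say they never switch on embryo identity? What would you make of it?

Not yet. You can say that the WOX2 reporter was detected in fewer treated explants at day 7 (1/20 versus 14/20). That's a convincing difference, but one time point can't separate never on from delayed or on and then lost. Auxin synthesis helps maintain embryo identity, so on and then lost is quite plausible.

My first worry is that the treated explants are sick, because small size and a diffuse glow in both channels suggest autofluorescence from stressed or dying tissue. I'd check in this order:

1. Run a lambda scan, ideally alongside treated explants without the reporter. Autofluorescence is usually broad, whereas your fluorophore should have a defined peak.
2. Stain a few with propidium iodide. Widespread nuclear staining means dead cells. If you plated straight onto yucasin, which can kill freshly dissected embryos, repeat with one day on inhibitor-free 2,4-D medium before transferring both groups. Otherwise, or if they still die, lower the dose until explants stay alive and form callus.
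3. Image at day 3, daily from 5 to 10, and at 14 to catch transient or late expression. Any remaining explants can supply the later points.
4. Try inhibitor washout and, separately, adding IAA with the inhibitor. Recovery after washout shows they remained competent, while IAA rescue supports an auxin-specific effect.

If healthy treated explants stay negative throughout, make no embryos and also lack a second marker such as LEC1, you can reasonably say that the inhibitor prevents somatic embryo initiation.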